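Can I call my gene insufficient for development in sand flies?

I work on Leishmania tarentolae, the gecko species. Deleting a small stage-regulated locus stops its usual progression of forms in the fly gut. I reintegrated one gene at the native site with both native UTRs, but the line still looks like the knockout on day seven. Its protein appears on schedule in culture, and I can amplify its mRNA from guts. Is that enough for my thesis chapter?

So far, you can say only that the construct did not rescue. Leishmania regulates expression mostly after transcription, and even native-site add-backs can pass both your checks without making detectable protein in flies. Evidence for this is narrow, so test your line. Immunostain gut cells from wild type, knockout, your add-back and an intact-locus add-back. Set background from the knockout and compare morphologically matched stages. Claim insufficiency only if the whole locus rescues and your protein matches its timing, location and level. If your cells never reach the expressing stage, absent protein could either cause or reflect the arrest.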